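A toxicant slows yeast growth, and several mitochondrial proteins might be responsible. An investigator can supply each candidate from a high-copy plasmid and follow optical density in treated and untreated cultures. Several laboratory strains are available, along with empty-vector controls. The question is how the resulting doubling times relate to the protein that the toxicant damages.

Start with growth rate, g = ln(2)/doubling time. As a simple model, write g = G × min(1, as), where G is the ceiling set by everything else during exposure, a is the candidate's capacity relative to need, and s is the fraction surviving. Raising expression f-fold gives a gain of G × [min(1, fas) − min(1, as)].

If as is at least 1, the gain is zero despite real damage. The fittest strain can therefore conceal a target. Lowering a modestly makes a gain possible, so choose a mildly impaired host such as Hap1-defective BY4741 over W303, and compare g with empty vector. Restoring HAP1 may remove the gain without disproving the target. In a robust host, lower a directly with a partial loss-of-function allele and look for sensitivity at a barely inhibitory dose.

The model assumes that extra protein is harmless. Antioxidant mutants can erase or reverse the gain, probably because additional labile clusters release iron, so avoid them. Confirm damage directly, since pathway neighbors can also help.

Spare capacity is an unproven explanation drawn from ferredoxin under copper stress. For other toxicants, try a likely target in two backgrounds first.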